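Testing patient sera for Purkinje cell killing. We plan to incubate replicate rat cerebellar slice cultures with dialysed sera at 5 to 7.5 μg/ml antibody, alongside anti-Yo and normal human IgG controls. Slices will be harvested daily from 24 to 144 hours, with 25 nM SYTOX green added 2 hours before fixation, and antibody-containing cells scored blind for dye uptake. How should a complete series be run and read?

The main thing to weigh is that SYTOX reports membrane failure, so a cell early in apoptosis will exclude it. For a toxic serum to look harmless, though, affected cells would have to stay sealed for days or vanish without ever being caught permeable. Apoptotic cells in culture generally progress to secondary necrosis, and microglial clearance is unlikely to remove them all first. With daily harvests to 144 hours, I would expect at most some delay and undercounting.

The handling could also create apparent death. Preservatives such as azide are toxic, but dialysis removes them, and human complement should contribute little at the roughly thousandfold serum dilution your dose implies. Two hours of 25 nM dye is unlikely to harm cells. Fixation and detergent do open membranes, and SYTOX is not covalently anchored, so rinse out free dye before fixing and image promptly. Widespread redistribution would show in the normal IgG slices.

Slicing itself kills cells, which can then admit both IgG and dye. This matters mostly at the cut surfaces, and living Purkinje cells can also take up IgG, so scoring the interior against matched controls should deal with it.

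Run the series as planned, with recovered slices, matched IgG concentrations and both controls at all six harvests. Detect human IgG in a channel well separated from SYTOX, identify Purkinje cells by morphology or calbindin, and record the percentage of antibody-containing cells with green nuclei, along with Purkinje cell density. Expect anti-Yo to enter cells first and dye uptake to rise over the following days, probably clearly by roughly 72 to 96 hours, while normal IgG stays low. A serum producing a similar progressive excess is cytotoxic. One that tracks normal IgG through 144 hours, with cells preserved and anti-Yo working, shows no detectable killing at that dose.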